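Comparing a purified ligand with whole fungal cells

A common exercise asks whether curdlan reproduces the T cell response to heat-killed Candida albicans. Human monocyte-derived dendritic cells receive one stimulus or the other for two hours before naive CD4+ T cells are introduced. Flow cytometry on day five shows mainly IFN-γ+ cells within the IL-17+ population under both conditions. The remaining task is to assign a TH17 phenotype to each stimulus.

The resemblance may come from the shared two-hour interval. Both stimuli trigger TGF-β activation only after many hours, and responding before then probably leaves T cells free to co-produce IFN-γ. With prolonged priming, co-producers usually become a minority.

Before assigning a phenotype, test each stimulus with 3 h and 48 h of priming, beside unstimulated cells from the same donors. Restimulate after five days of 1:1 co-culture. Record the total IL-17+ frequency and calculate:

Co-producer fraction = IL-17+ IFN-γ+ cells ÷ all IL-17+ cells.

Next, establish the cause. Supplying active TGF-β1 (20 ng/ml) after brief priming should bring the fraction down to roughly 0.2. Blocking TGF-β receptor II (5 µg/ml antibody) after prolonged priming should lift it above one half.

These values have a narrow evidence base, so verify the interval locally by measuring active TGF-β with reporter cells at successive times through T cell addition. Assays of total TGF-β miss the change. Finally, attach the priming duration to each phenotype reported.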